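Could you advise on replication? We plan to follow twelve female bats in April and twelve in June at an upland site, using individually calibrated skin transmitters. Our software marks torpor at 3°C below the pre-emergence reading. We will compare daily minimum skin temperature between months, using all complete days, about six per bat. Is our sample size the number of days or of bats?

Differences between transmitters are the usual worry, but your calibration covers them.

I paused instead at the software, which judges each animal against a reference taken from that animal. A reference that behaves differently than assumed passes its error to everything derived from it. In RNA sequencing, for instance, scaling by total reads distorts genes that don't rise in proportion to the total. Bats at cool sites can have cold skin even at emergence, which lowers the cutoff and hides torpor, and your April females may well do so.

To mislead you, however, that cutoff must enter your response or select your days. It does neither, since a day's lowest reading is the same wherever the line is drawn. Leave the software as it is, model the daily minima with month as a fixed effect and bat as a random effect, and count twelve replicates per month.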